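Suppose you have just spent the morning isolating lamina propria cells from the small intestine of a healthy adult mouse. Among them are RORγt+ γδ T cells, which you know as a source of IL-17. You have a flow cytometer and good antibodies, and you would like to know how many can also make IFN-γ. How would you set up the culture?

Most of you would choose PMA and ionomycin, and you would see next to nothing. Some would add IL-12 first, and you would still undercount. The cytokine to choose is IL-23. Both bring out cells making IFN-γ alone, but IL-23 is better at revealing those making IL-17 as well. Why? We suspect that they turn on Tbet while remaining type 3 cells, still listening for IL-23.

So give IL-23 a three-hour head start, at 40 ng/mL and 37°C, with no transport inhibitor. Then in go PMA at 50 ng/mL, ionomycin at 750 ng/mL and monensin, as GolgiStop, at 1 µL/mL. Wait three and a half hours and stain. Add your double producers to your IFN-γ single producers, express that as a percentage of live RORγt+ γδ T cells, and take away the monensin-only background.

The edge over IL-12 has not been widely tested, so measure it yourselves by priming a neighboring well with IL-12 at 20 ng/mL. And please don't assume this carries over to lymph nodes, infected tissue or human cells.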